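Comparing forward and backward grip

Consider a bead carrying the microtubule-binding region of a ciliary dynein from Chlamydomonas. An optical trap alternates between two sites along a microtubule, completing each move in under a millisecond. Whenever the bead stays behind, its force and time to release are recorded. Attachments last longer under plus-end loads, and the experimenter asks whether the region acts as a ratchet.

Equal plateau forces do not settle the question, because lifetime can depend on how force arrived. Sudden loading may itself generate asymmetry, although how widely this occurs is unknown. Repeat the measurement on the same sample with a stationary trap, driving the stage to load at 5–6 pN/s. From attachments beginning at zero force, obtain the actual loading rate r, rupture-force density p and survival S. Plot k(F) = r(F)p(F)/S(F) beside the original rates for each direction. An asymmetry that disappears under these ramps should be described as protocol dependent.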